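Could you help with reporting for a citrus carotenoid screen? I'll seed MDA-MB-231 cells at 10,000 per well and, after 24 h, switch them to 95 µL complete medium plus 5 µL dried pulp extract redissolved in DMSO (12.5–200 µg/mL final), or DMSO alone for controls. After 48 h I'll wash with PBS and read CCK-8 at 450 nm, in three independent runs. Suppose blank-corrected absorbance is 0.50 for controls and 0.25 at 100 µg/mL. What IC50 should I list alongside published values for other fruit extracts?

Since 0.25 is half of 0.50, I get a nominal IC50 of 100 µg/mL. If that proved wrong despite tidy controls, I would suspect something shared by every well, such as the solvent. At 0.5%, DMSO would usually be tolerable, but 5 µL in 100 µL is 5%. Over 48 hours, I would expect that to suppress growth substantially and kill some MDA-MB-231 cells. An absorbance of 0.50 can look respectable because there are no medium-only cells for comparison.

Normalizing to vehicle only cancels this if solvent and extract act independently. I can't assume that when DMSO is altering membranes, proliferation and carotenoid delivery. Pigment absorbance at 450 nm worries me less, since the wash should remove most of it.

I wouldn't list this IC50 alongside published values. It is only an apparent 100 µg/mL in cells stressed by 5% DMSO, and it may well overstate potency, though the size and direction need testing. I would repeat at 0.5% DMSO or less, using a 40 mg/mL stock diluted 1:200 for the top dose if it dissolves. I would match solvent across doses, add medium-only cells and cell-free extract wells, and report the IC50 fitted to that curve.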